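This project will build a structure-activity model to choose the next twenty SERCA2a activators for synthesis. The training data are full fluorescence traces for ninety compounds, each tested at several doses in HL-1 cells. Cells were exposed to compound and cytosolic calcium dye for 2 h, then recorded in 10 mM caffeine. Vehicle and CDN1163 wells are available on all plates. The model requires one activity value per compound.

Training values will be each compound's largest acceptable peak rise, as a percentage of its plate's mean vehicle rise. We will avoid trace areas and CDN1163 scaling, because that reference also slows calcium clearance. Areas would steer synthesis toward this side effect, and the scaling could understate clean activators.

To determine acceptability, we will time every trace from its peak halfway down to baseline. Doses exceeding twice the vehicle time will be withheld as confounded, as will compounds with no acceptable dose. This boundary lacks validation and will be checked against replicate spread before fitting.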